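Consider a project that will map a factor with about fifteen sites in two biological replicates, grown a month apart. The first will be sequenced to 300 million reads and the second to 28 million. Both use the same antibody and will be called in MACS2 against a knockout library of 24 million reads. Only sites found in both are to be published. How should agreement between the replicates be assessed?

The two results will reach the comparison by different routes, one through a large numerical correction and the other through almost none. Unless that correction faithfully imitates a smaller experiment, a difference in processing can pass for a difference between samples.

The first replicate exceeds the control more than twelvefold. At such ratios, with few binding sites, MACS2 can return about half the peaks present in control-sized subsets. Why is not known, and the evidence extends to only one factor and an early version. If it happens here, the shallow replicate will appear to contain many false positives, and the intersection will discard real sites.

The deep replicate must therefore be subsampled, since internal scaling is not equivalent. Before removing duplicates, draw five random tenths, and call each against the knockout at q = 0.05. Call the full library only to measure the loss.

To test completeness, estimate fragment length L by strand cross-correlation and call the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`. Apply irreproducible discovery rate analysis to each pair, keep peaks consistently passing 0.01, and check them against the default subset calls. Because the subsets share one library's artifacts, they count as a single replicate, and it is their stable list that should be compared with the second culture.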